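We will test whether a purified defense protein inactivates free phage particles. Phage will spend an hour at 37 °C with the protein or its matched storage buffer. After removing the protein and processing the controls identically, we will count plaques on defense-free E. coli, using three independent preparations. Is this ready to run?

Damage from the buffer is the obvious worry, but the matched control covers it.

More interestingly, defense is being judged by an all-or-none score, which can overlook partial losses. On a defended lawn, infections that release fewer progeny probably still make plaques, so protection can be understated. That requires a defense acting while the plaque grows. Here the protein is gone and the lawn has none. You are asking how many particles remain infectious, which is exactly what plaques count. Go ahead as drafted.

1. Dilute treated and control samples serially.
2. Plate both on the same batch of host cells.
3. Divide the treated titer by the control titer, and report mean survival with its uncertainty.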